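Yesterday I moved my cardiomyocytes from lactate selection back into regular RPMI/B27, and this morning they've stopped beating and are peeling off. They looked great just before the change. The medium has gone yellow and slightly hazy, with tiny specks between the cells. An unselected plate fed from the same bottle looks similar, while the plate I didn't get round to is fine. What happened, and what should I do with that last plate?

This is almost certainly bacterial contamination from that bottle of RPMI/B27, or something used during that feed. Overnight yellowing, haze and specks are the classic signs, and the unselected plate rules out lactate stress. At 40x phase contrast you'll probably see uniform rods or cocci, possibly swimming. Larger budding ovals would mean yeast, but the response is the same.

Bleach and discard both affected plates, since antibiotics rarely rescue cells that are already peeling. Set aside a few millilitres of the medium for testing, then discard the bottle and quarantine anything that went into it. Clean the hood, aspirator line, water bath, incubator shelf and water tray, and change the pipette controller filter.

Your last plate has a good chance. Check it at high power, and since it's overdue, feed it today in the cleaned hood using unopened RPMI and a fresh B27 aliquot, or a colleague's known good medium. If it's still in lactate, move it into regular medium as planned. Keep it apart from other cultures and inspect it daily for a week, especially if it ever had an earlier feed from the suspect bottle. I'd avoid adding antibiotics because they can hide a low-level infection, though 1x penicillin/streptomycin is reasonable if the cells are irreplaceable. If it stays clear and beating for a week without them, use it normally.

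To find the source, incubate the saved medium at 37°C in a closed tube for two or three days beside a sample of the new medium. If only the old one clouds, you've confirmed it. If both do, suspect a shared stock or your handling, and if neither does, look at the pipettes and aspirator used that day.

Warn anyone who shared the bottle, and start a backup thaw or differentiation now. In future, splitting complete medium into 50 mL aliquots will limit what one slip can cost you.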